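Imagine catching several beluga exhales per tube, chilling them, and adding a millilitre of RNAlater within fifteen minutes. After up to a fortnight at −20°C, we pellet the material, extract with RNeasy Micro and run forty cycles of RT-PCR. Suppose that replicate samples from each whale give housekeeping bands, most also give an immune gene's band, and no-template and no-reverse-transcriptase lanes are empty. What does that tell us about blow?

The obvious reading is that blow contains whale RNA good enough to amplify, including transcripts of an immune gene. The empty no-template lanes argue against contaminated reagents, and the empty no-reverse-transcriptase lanes tell us that the bands come from RNA rather than genomic DNA.

We might wonder whether freezing, storage and thawing damaged the few cells we caught. Such losses would weaken or erase bands, however, and could not create them. Prompt chilling and a fortnight in RNAlater at −20°C are reasonable conditions, and the housekeeping bands in replicates from every whale show that enough RNA survived. At most, low yield could contribute to the few missing immune bands, which we would record as undetected without concluding that the gene was silent.

The straightforward reading therefore holds. With this collection and storage method, we can repeatably recover amplifiable RNA from beluga blow and detect an immune transcript in most samples, making blow a workable, non-invasive source of material for developing gene expression assays.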